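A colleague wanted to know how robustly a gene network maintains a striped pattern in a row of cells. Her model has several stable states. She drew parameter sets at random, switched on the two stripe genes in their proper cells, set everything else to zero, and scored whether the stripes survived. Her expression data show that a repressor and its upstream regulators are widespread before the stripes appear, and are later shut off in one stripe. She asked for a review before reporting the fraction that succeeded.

The screen needs rerunning, because it starts without a repressor that the tissue already contains. While the simulated repressor accumulates, its target can switch on in the wrong cells and lock them into another stable state. Parameter sets that could hold the stripes then count as failures, which can lower the score severalfold.

For each parameter set, she should isolate the early regulators in one cell, with stripe inputs off, and solve for zero derivatives. A root finder is safer than integration, since the subnetwork may oscillate, and several guesses will help check uniqueness. That solution becomes the starting value everywhere except the stripe that silences those regulators. She can seed the stripe genes as before and leave absent species at zero. One shared background will not do, because the balance shifts with the parameters, and adding slight noise to the zeros does not test the problem.

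The size of the effect depends on the model, and starting nearer the target makes the task easier. She should run both starts on identical sets and report both fractions.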